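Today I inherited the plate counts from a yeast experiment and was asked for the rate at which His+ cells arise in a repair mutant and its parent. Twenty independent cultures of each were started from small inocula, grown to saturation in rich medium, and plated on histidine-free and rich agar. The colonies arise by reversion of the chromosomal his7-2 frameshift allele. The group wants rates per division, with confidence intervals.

Does it matter that these His+ counts came from saturated cultures? It would if they reported Ty1 retromobility through his3AI. In that assay, apparent rates can be severalfold lower in early stationary phase, and the His+ fraction shrinks during regrowth. A fitness cost of Ty1 activity is the likely cause, though it is unproven. For such data I would want exponential harvests, matched doublings and immediate plating.

These colonies, however, come from frameshift reversion. Selecting them does not pick out cells with an active retrotransposon, and restoring histidine synthesis should be essentially neutral in rich medium. The ordinary fluctuation analysis applies, and I can use the counts I have.

I will fit the Luria–Delbrück distribution to each strain's twenty counts by maximum likelihood, keeping the zeros and jackpots and accounting for the fraction plated. That gives m, the expected number of mutations per culture. Dividing m by the final number of viable cells per culture gives the rate. I will report both rates with 95% confidence intervals, along with their ratio.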